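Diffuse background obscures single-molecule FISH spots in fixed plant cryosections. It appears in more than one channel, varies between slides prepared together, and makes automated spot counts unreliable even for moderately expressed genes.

The likeliest cause is tissue autofluorescence, given that it spans channels, although variation between slides also suggests uneven washing or drying. To separate them, image adjacent sections with and without probes at identical settings, using two or three slides each.

1. If the no-probe sections glow, suspect chlorophyll, wall phenolics or fixative. Use fresh formaldehyde, extract pigments with ethanol or methanol, and photobleach before hybridization. Try three to eight hours in 70% ethanol, checking each slide before and after, since the time needed varies. ClearSee treatment can also help.
2. If only probed sections glow, suspect retained probe. Try a twofold to fourfold dilution and two 30-minute washes at 37 °C in 2× SSC with 10% formamide, assuming standard 20-mer probes.
3. If haze is patchy or extends onto the glass, suspect drying or residual OCT. Rinse thoroughly, hybridize under coverslips in a sealed humid chamber, and wash slides together in a jar.
4. If haze follows folds or thick areas, it is out-of-focus light. Cut at 8 to 10 µm or use confocal imaging.

Should background persist, anchor the RNA in a gel and clear with proteinase K and SDS, or amplify the signal with HCR. Judge clearing by background fluorescence, since cell walls remain and usable sections may never turn transparent. For counting, apply a Laplacian of Gaussian filter, set thresholds against the no-probe controls, and reject spots that also appear in an unused channel.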